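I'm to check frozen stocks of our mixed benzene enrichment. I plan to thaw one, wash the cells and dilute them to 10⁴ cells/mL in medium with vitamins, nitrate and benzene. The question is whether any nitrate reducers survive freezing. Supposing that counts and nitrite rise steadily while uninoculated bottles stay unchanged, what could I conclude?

These are community-wide signals, and assigning them to one group would exaggerate its share. Indeed, cultures this dilute can grow and make around 0.5 mM nitrite before using benzene, probably by living on additives such as vitamins.

That could easily happen in my bottles. But it causes an error only if I attribute the nitrite to benzene, and I've been asked about nitrate reducers of any kind. A cell respiring nitrate on vitamins is a perfectly good survivor.

I could therefore conclude that viable nitrate reducers came through freezing. I'll take the counts and nitrite readings as planned, compare them with the uninoculated bottles, and record the stock in those words.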